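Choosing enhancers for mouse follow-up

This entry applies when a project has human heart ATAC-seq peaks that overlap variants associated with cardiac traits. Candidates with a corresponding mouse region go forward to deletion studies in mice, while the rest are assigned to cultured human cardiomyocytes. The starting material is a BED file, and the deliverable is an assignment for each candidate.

1. Run liftOver with minMatch 0.1 to retain partial matches.
2. With assemblies matched, also query Ensembl's mammalian EPO alignment, accepting one or more bases aligned to mouse bases. Being independently built, it has different blind spots, even if it maps equally many peaks.
3. Exclude candidates from mouse work only when both fail, because liftOver alone discards many alignable regions.
4. Count the recovered candidates and verify their flanking gene order before ordering animals. Recovery might approach half of the rejects, but evidence is limited and some placements may be false.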